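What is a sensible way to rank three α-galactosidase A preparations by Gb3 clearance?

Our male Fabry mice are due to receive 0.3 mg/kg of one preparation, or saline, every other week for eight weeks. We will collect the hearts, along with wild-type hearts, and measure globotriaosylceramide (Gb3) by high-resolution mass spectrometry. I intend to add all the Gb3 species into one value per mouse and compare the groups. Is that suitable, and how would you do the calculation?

Yes, that is suitable. A summed value becomes misleading when a large part of it does not respond to treatment. That happens in the kidneys of male Fabry mice on this schedule, where non-hydroxylated Gb3 falls but species with one or two extra hydroxyls stay put. About half the kidney total remains, and equal totals there do not show equal treatments.

You are measuring heart. In these mice it has no detectable hydroxylated Gb3, and its total can be cleared almost completely at 1 mg/kg. There is no large fixed pool to squeeze your groups together, so dividing the signal into hydroxylation classes would add nothing. At your dose, preparations can clear heart Gb3 unequally, and the total can show it.

1. Homogenize comparable pieces of heart and keep an aliquot for a protein assay.
2. Add the same amount of internal standard to each sample, and extract all groups in the same way.
3. Record positive-ion scans across m/z 750–1600, identifying protonated Gb3 species with a 2 ppm tolerance.
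4. Quantify each species against the standard and normalize to protein.
5. Add the species to give one total per mouse, using the same species list throughout.
6. Calculate the percentage remaining as 100 times that mouse's total divided by the mean total of the saline-treated Fabry group. Put the wild-type hearts on the same scale to show the normal level.
7. Plot the individual animals and estimate the differences between preparations with confidence intervals, treating the mouse as the unit and allowing for the three pairwise comparisons.

A lower percentage means better cardiac clearance at this dose, provided the difference stands out from the variation among animals. Keep your conclusion to the organ you measured, and go ahead with ranking the preparations on total heart Gb3.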